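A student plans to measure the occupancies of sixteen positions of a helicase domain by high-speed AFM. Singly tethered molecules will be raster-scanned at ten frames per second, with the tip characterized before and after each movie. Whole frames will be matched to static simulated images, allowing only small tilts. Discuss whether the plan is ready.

Model answer: Unknown tip shape is the usual concern, but here it is measured. More troubling is that one quantity, movement during acquisition, is set to zero without testing. Fits make up for an omitted effect by distorting whatever remains adjustable. Thus, when a flattening polymer film slides on its support, a model forbidding slip credits the speed to falsely low viscosity.

Here motion between lines is omitted, and conformation and tilt compensate. Ragged edges outweigh the informative domain, so wrong states are chosen and the helicase may seem too diverse.

The student should first render simulated snapshots line by line, jittering each line's pose with initial standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane. A classifier and denoiser should be trained on these and tested on held-out trajectories. Orientation comes last, from fitting the assigned state to the denoised image.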